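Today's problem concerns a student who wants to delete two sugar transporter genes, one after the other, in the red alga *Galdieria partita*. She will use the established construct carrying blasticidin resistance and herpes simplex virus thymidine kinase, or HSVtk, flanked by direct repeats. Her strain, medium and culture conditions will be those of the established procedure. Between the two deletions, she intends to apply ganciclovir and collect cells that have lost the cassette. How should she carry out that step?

The usual approach is to let ganciclovir kill whatever still makes HSVtk, and its weakness is that it depends on the drug really killing those cells. That does not happen everywhere. In haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1, with HSVtk fused to the chloramphenicol resistance enzyme CAT, even 2 mg/mL only slightly slows growth. People working with that line use 5-fluoro-2′-deoxyuridine instead.

Now look at what our student has. Her alga is *Galdieria partita*, her construct is the established one, and she is keeping the established conditions. Ganciclovir works in exactly that combination. Whether the trouble in *Cyanidiococcus* comes from the host, the construct or the culture conditions is unresolved, but she shares none of that setup. Her plan is right, so let us walk through it.

First, she selects transformants with blasticidin and identifies a clone with the cassette in the first transporter gene.

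Second, she takes that clone off blasticidin. The direct repeats occasionally recombine and drop the DNA between them, and a cell in which that happens loses its resistance. Leaving the antibiotic in would remove the very cells she wants.

Third, she applies ganciclovir at the established dose and for the established time. HSVtk makes the drug toxic to cells that have kept the cassette, while those that have lost it can grow.

Fourth, she isolates individual clones and runs the routine PCR across the locus. She is looking for the shorter product expected after excision, since growth in a drug does not by itself tell you what happened to the DNA.

Finally, she takes a confirmed clone and transforms it with the same marker, now aimed at the second transporter. She has no need for a drug comparison beforehand. She should go ahead with ganciclovir as planned.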